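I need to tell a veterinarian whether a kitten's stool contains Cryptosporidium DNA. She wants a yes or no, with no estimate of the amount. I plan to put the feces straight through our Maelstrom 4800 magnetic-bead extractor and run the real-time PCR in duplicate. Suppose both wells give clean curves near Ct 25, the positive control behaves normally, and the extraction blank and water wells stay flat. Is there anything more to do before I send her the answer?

I should report the sample as positive. Two clear curves with clean blanks answer her question.

What makes me pause is that cat feces extracted directly on this instrument can carry enough inhibitors to delay the PCR by about six cycles, so a real infection can come out negative. If I were interpreting flat wells, I would add a fixed spike of target DNA to the extract and to water and compare the Cts. Strong inhibition would lead me to pilot a 2:1 chloroform:methanol wash on paired aliquots, since washing before extraction typically takes three to four cycles off the delay.

But the wells I am supposing have amplified. Inhibition makes a signal late or absent, and it cannot supply Cryptosporidium DNA that was never there. If this extract is inhibited, the kitten is shedding more than the Ct suggests, and the answer is still yes. She has not asked how much, so a wash could not change my report. I will extract directly and, given those curves, send the result as detected.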